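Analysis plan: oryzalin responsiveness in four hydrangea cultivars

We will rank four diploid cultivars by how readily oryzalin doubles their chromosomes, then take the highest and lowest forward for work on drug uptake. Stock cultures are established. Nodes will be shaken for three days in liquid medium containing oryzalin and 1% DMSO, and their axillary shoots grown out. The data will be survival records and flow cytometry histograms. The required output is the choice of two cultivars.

The ranking will use each cultivar's excess of tetraploids over its own solvent-only control. Shaking in liquid with solvent can yield tetraploids and mixoploids without any drug, even from axillary buds. This background is poorly measured and may differ among genotypes, so raw yields could send a cultivar into the uptake work for doubling that oryzalin never caused.

1. Each cultivar will have a concurrent drug-free arm with the same DMSO, shaking, duration and subcultures. Untreated stock shoots will also be tested for existing mixoploidy.

2. Controls will be as large as treatments. Finding no polyploids among n shoots gives a 95% upper limit of about 3/n, so we will start enough nodes to screen at least 60 shoots per arm, enough for a clean control to exclude a 5% background.

3. One shoot per surviving explant, including every control survivor, will go through identical flow cytometry. Tetraploids, mixoploids and octoploids will be counted separately.

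4. Tetraploid yield will be calculated per starting explant and per survivor. The drug effect is treated yield minus control yield, reported with a 95% confidence interval and Fisher's exact test for small counts. Mortality will be compared likewise, since shaken controls can suffer heavy, erratic losses.

5. Several concentrations will be tested. A rising yield supports a drug effect, while a plateau well above the control may mean saturation.

6. Cultivars will be ranked by drug effect per starting explant at a common concentration. We will select a pair only if their effects clearly differ, and check the per-survivor figures to see whether mortality explains the gap.

If a control is lost and that cultivar's yield is only a few percent, its responsiveness will be recorded as unknown. We will not borrow another cultivar's background. If all effects are small, we will pilot continuous exposure on solid medium, with its own controls, before choosing.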